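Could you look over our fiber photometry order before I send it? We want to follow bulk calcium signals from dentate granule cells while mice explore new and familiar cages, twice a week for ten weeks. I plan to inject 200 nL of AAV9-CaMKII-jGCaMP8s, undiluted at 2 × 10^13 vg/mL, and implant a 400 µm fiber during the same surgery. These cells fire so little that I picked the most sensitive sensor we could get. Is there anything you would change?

Change the sensor to GCaMP6f. Strong viral expression of jGCaMP8s or GCaMP6s in granule cells can cause generalized seizures, and with jGCaMP8s mice may die. GCaMP6f delivered the same way rarely causes them. You will lose some small transients, but that costs less than recording novelty responses from an epileptic hippocampus.

Before the main cohort, run a dilution series for all ten weeks with fibers in place, and keep the weakest dose that gives a usable signal. Include GFP controls. Give these pilot mice 24–48 hours of EEG, EMG and video every week. Start early, because although seizures typically peak six to eight weeks after injection, they may begin at two to four weeks with a fiber.

Inspect the photometry for huge events that build slowly, shoot up, plateau and decline, but remember that two short sessions a week can miss every seizure. Report affected mice and analyze them separately.

The evidence is limited and does not establish that GCaMP6f is harmless, so let your pilot settle the dose.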